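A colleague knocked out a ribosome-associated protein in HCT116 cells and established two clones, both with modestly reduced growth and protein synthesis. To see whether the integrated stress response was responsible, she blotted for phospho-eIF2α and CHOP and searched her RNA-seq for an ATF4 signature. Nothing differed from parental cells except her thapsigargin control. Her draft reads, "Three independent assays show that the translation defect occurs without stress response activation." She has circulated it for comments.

Cells under mild, lasting stress can translate more ATF4 while phospho-eIF2α, CHOP and ATF4 target transcripts all appear normal. Adaptation can suppress these markers together, so her three assays offer less independent support than the sentence implies. Her positive control establishes only that intense stress is visible. The draft should say that the markers did not change and that slight activation is still possible.

To resolve the question, she should make the following additions.

1. Introduce a red fluorescent protein controlled by ATF4's two upstream open reading frames into the parent and both clones. GFP, expressed from another copy of the same promoter, corrects for transcription and for the translation defect itself. Transduction should remain below 50%, with matched sorting.
2. Expose all three lines to vehicle or the pathway blocker ISRIB at 500 nM for 24 hours, and confirm reporter induction with 250 nM thapsigargin overnight. Adjust the doses for HCT116 by titration.
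3. Run flow cytometry on four independent days, recording about 5,000 single cells or more per condition.
4. Take the median of the cellwise red/GFP ratios, and express it relative to the same day's parental vehicle median. Analyze this value, R, with day as the replicate, adding days if variability demands it.
5. Re-express the deleted protein as a blue fluorescent fusion, alongside a blue-only control, and evaluate R in blue-positive cells.

Activation is supported when both clones repeatedly give R above 1 and both drug and rescue shift them toward the parent. She should show each channel, because a GFP decrease can raise R by itself, and report the genotype-by-treatment interaction, because ISRIB can reduce parental signal.

Expect small shifts. The assay rests on limited evidence and lacks a validated threshold, so ribosome profiling of endogenous ATF4, normalized to its mRNA, would strengthen the conclusion. Her original causal question also requires measuring growth and protein synthesis after about a week of ISRIB, since one could recover without the other.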